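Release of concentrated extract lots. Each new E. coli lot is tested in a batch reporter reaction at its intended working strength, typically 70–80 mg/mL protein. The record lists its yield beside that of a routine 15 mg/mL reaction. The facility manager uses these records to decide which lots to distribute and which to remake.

1. Before rejecting a lot, titrate nucleoside triphosphates (NTPs) at working strength. Concentrated extract has a higher optimum, so the routine recipe can make good material look defective.
2. Compare 1×, 2× and 3×, where 1× supplies 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Two- to threefold often restores much of the yield, although preparations may differ.
3. Keep the dilute reference at its own optimum, because surplus NTPs inhibit it and would flatter the lot.
4. Judge the best repeatable yield after magnesium adjustment, and label the lot with that dose.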